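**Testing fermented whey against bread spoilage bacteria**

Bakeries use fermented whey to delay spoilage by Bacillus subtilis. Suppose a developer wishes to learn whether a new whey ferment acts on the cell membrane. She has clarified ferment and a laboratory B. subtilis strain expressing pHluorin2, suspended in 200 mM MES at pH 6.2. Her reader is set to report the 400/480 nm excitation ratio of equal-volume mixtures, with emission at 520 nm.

Buffer alone may not protect this measurement. Acidic ferments rich in lactate can suppress fluorescence until both excitation maxima disappear, leaving a ratio that can either mimic or conceal damage.

The whey is therefore first brought to pH 6.2 with NaOH. Every well is also excited at 440 nm, and its ratio counts only if that reading lies below the mean of the outer two. Wells lacking this dip need a pH check and another run, however normal their ratios appear.

Because the effect is not established in Bacillus, compare full spectra of cells in untreated and neutralized whey.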